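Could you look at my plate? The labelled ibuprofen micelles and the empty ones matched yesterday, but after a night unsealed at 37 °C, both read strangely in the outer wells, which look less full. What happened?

Most likely the outer wells evaporated. I can't see the plate, but lower volumes around the edge after an unsealed night at 37 °C are typical, and since both formulations changed, ibuprofen is unlikely to be responsible.

Losing water concentrates the micelles and salts and changes the liquid height. Fluorescence can then go either way, because the optics shift and material may precipitate or dry onto the walls. To confirm, compare the volume in a few edge and centre wells with a pipette. If loaded and empty micelles still match in the centre, you have your explanation. If they differ there too, look for cloudiness or crystals and check size by DLS, in case the micelles changed overnight.

Keep yesterday's readings and repeat the overnight step on a fresh plate. Topping up won't reliably reverse drying, and even the centre will have lost some water.

Next time, press an adhesive seal down firmly, especially at the corners. For a 96-well plate, fill the perimeter with 200 µL of water or PBS, intersperse both formulations across the inner 60 wells, and incubate in a dark, humid box. Spin briefly before unsealing to collect condensation, and read at the same temperature each time. If you have no seals, incubate in capped tubes and plate just before reading.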